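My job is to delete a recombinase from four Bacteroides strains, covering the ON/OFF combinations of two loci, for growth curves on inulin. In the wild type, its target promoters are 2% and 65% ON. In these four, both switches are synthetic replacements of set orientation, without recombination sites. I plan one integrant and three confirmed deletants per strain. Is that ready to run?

Picking so few clones after removing a switching enzyme would ordinarily make me pause. Where cells wander between states and favour one, stopping them mostly captures the favourite. Starting from wild type, I'd probably keep getting the common combinations, and would need to restore the recombinase on a replicating plasmid, then cure it, to recover the rare ones.

For that to happen, though, orientation must be free to vary before the deletion. These promoters have no sites for the enzyme to act on. Each parent holds one combination, and its deletants will inherit it, so the wild-type percentages don't apply.

I'll run the four deletions as planned, confirm loss of the gene by PCR, restreak three isolates from each, and start the growth curves.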